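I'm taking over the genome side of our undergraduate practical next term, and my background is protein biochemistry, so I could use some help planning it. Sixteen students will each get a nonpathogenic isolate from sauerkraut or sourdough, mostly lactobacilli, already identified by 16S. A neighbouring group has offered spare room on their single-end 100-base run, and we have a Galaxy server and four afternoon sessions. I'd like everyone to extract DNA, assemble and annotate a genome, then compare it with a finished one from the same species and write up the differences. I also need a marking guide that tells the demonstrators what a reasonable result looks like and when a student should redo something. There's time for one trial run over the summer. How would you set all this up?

I'd take the offer, but design the practical around draft genomes. These reads recover most genes but collapse or drop repeats, so every student will appear to have lost rRNAs, tRNAs and transposases. Ask for 2 to 3 million reads per isolate, and agree who makes and pays for the indexed libraries.

1. In session one, extract DNA from overnight MRS cultures with a column kit, first giving them 20 mg/mL lysozyme for 30 to 60 minutes at 37°C. Add mutanolysin for stubborn strains. Aim for at least 10 ng/µL by Qubit, then allow several weeks for sequencing.
2. In session two, run FastQC and fastp, then start SPAdes in single-end mode and leave it overnight.
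3. In session three, run QUAST and CheckM, and annotate both draft and reference with Bakta.
4. In session four, compare gene content and map reads to the reference with Bowtie2. Have each student test three apparent losses: covered regions suggest assembly artefacts, while cleanly uncovered ones suggest real absence.

For the marking guide, I'd start with these expectations:

1. A reasonable draft has at least 30x coverage, 50 to 400 contigs over 500 bases, completeness above 95%, contamination below 5%, and a size within about 15% of the reference.
2. One or partial rRNA copies, fewer tRNAs, and different plasmids, prophages or sugar genes are normal and never grounds for repeating. Whole tRNA clusters can vanish at repeats even with high coverage, so a good draft may fall far short of the reference. The loss depends on species and assembler, so take the expected count from your trial assemblies.
3. Coverage below 20x, completeness below 90% or contamination above 10% means checking the inputs, rerunning once, then switching to backup data. Borderline results can proceed with discussion.
4. Average nucleotide identity below 95% calls for another reference, since 16S can't separate some lactobacilli.

Award most marks for distinguishing artefacts from biology, rather than for assembly statistics.

Over the summer, take all sixteen isolates through if affordable, or otherwise one per species. Use the results to adjust these thresholds, test sixteen simultaneous Galaxy jobs, and keep the DNA and reads as backups so a late run can't derail the class.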